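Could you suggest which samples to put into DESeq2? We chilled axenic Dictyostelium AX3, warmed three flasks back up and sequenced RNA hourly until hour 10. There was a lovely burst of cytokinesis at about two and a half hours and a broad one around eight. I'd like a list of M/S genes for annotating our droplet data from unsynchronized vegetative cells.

In cold-released Dictyostelium, the M/S transcripts of unperturbed cells tend to peak ahead of the second division, and few rise with the first. Your lovely burst nearly coincides with peak G2 growth expression, so building on it could label growing cells as M/S.

Test hours 5–7 against hour 3, omit hours 0–2, and keep significantly increased genes that peak within 5–7. Support for these exact hours is limited, so first confirm that your droplet data's cytokinesis-cluster markers peak in that window and its translation-cluster markers peak near hour 3.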